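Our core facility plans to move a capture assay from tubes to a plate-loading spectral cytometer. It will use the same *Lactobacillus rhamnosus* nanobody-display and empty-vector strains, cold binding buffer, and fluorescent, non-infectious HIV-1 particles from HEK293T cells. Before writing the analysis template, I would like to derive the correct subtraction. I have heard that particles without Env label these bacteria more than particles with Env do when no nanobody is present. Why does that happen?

The effect is real, but why losing Env makes particles stickier remains a puzzle. Env-deleted particles label approximately three times as many empty-vector cells, and they adhere about as much to display cells. The sticking itself most plausibly involves bacterial lectins that bind mannose. Those might attach to glycoproteins from the producer cells, or the surplus fluorescence might belong to aggregates or vesicles in the stock. Since the labeling occurs before acquisition, changing cytometers will not remove it.

The subtraction follows from what each well contains.

1. Let E be the percentage of empty-vector cells labeled by Env-bearing particles. This is what those particles do without a nanobody.
2. Let D be the percentage of display cells labeled by the same particles. The nanobody's contribution is D − E.
3. Let N be the percentage of display cells labeled by Env-deleted particles. The customary D − N gives the right answer only when N equals E.
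4. In plain buffer, N is near 3E. The customary result is therefore too small by about 2E, which amounts to roughly half the capture.
5. With 50 mM methyl-α-D-mannopyranoside, N drops four- to sixfold, while D and E are maintained. N is now smaller than E, making D − N too large. The separation between D and E is no better than before.

On the plate, assign wells to all four pairings of strain and particle. Match stocks by p24, and give each well 3 × 10⁷ bacteria and 2.5–20 µL of particles in PBS with 2% BSA and the sugar at 9.7 mg/mL. Bind for 4–5 hours at 4 °C, then wash, fix and acquire. Stain the display tag in separate wells to learn what fraction carries nanobody.

Keep N as a check that binding requires Env, and set the template to report D − E.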